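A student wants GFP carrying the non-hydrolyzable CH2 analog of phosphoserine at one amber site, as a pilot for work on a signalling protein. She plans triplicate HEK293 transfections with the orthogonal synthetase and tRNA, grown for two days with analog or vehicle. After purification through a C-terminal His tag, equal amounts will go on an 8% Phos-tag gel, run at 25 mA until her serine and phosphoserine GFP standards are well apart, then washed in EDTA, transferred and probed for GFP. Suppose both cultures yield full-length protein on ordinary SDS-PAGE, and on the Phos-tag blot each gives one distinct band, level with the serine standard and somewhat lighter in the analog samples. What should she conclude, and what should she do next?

Full-length protein in the vehicle culture shows that the amber codon is being read without the analog, so expression alone says nothing about incorporation. The likeliest explanation is that the synthetase charges the cell's own phosphoserine, which phosphatases then convert to serine on the protein. Readthrough with an ordinary amino acid would give the same unshifted band. The analog cannot be hydrolyzed, so it could not have been incorporated and subsequently lost its phosphonate.

Truncation at the amber site is not a credible explanation, because purification required the C-terminal tag. Nor is poor resolution, since the standards separated. Wholesale failure to transfer retarded protein is unlikely after the EDTA wash, provided the phosphoserine standard appears at its expected strength on the membrane.

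The weaker point is that neither standard contains the analog. A phosphonate should bind Phos-tag, but its charge and affinity differ from those of a phosphate, and its mobility at this site has not been established. Analog-containing GFP might run close to the serine form, or spread into a smear too faint to notice. With equal amounts loaded, the lighter band would fit such a missing fraction, although modest errors in quantification or transfer would fit equally well. Reduced expression would not by itself explain it, as loading was normalized. Repeating the blot would leave these possibilities unresolved.

She should conclude that there is substantial analog-independent suppression and that incorporation is unproven, with most of the visible protein probably unmodified. Her next step should be to submit the existing purified samples from both conditions for high-resolution mass spectrometry of the peptide spanning the site. The analog adds about 78 Da relative to serine and phosphoserine about 80 Da, while other substitutions can be identified from the fragments. Work on the signalling protein should wait until that measurement shows which residue is present.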